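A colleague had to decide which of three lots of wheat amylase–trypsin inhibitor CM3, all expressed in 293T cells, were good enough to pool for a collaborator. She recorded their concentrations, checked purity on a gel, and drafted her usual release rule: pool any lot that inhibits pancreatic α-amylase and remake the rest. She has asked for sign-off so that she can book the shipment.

Review: This rule could discard three sound lots, because even fresh 293T-derived CM3 can inhibit neither amylase nor trypsin. Base the decision on α-glucosidase inhibition, its best-supported readout. Titrate each lot against yeast α-glucosidase, follow p-nitrophenyl-α-D-glucopyranoside hydrolysis at 405 nm, and calculate inhibition as 1 − (sample rate / matched buffer rate). Pool lots that reach 50% inhibition at similar concentrations. The evidence is thin, so first confirm that fresh CM3 and acarbose inhibit while a mock purification does not. If fresh CM3 fails, try another α-glucosidase source before remaking anything.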